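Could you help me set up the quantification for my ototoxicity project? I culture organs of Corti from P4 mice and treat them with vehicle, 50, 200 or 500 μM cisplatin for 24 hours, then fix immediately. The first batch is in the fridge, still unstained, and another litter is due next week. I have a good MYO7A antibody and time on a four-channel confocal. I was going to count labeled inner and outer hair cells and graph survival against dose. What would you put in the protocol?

Your 500 μM group, fixed straight out of the drug, is the one to watch. Under those conditions MYO7A can be almost invisible although nearly every hair cell is still there, most likely because cisplatin blocks the making of new protein. Your graph could show maximal killing where very little occurred, so let anatomy decide which cells count.

1. Stain all samples with phalloidin, a nuclear dye, anti-MYO7A and anti-cleaved caspase-3.

2. Image from the stereocilia down through the supporting cell nuclei, using identical settings across groups. Take an extra MYO7A scan at high gain to find faint cell bodies.

3. Mark a cell as present if it has a bundle or cuticular plate over an intact nucleus. Never reject it for weak MYO7A. This is the step that matters most. Log gaps as missing, and cells with broken-up nuclei or caspase labeling as dying. Dimness settles nothing, since it also precedes real death at moderate doses.

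4. Check depth in side views. At your top dose, apoptotic supporting cells can lie directly under caspase-negative hair cells.

5. Give inner and outer hair cell numbers per 100 μm from equivalent basal regions, and graph MYO7A brightness on its own.

6. Compare anatomical and antibody-based totals in each group. They should match in vehicle, while a deficit in the antibody total after treatment points to lost marker.

7. With next week's litter, add 100 μM as a positive control for death, and keep sister explants for 24 hours after removing the drug. At 500 μM, look for nearly restored MYO7A, normal nuclei and unchanged anatomical totals. That rebound requires no regeneration.

You may well find more survivors at 500 than at 200 μM. This implies no clinical advantage, since supporting cells die and patient plasma reaches only about 0.6–20 μM. The evidence is also slim, leaving the mechanism, function and survival beyond one day of washout unsettled.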